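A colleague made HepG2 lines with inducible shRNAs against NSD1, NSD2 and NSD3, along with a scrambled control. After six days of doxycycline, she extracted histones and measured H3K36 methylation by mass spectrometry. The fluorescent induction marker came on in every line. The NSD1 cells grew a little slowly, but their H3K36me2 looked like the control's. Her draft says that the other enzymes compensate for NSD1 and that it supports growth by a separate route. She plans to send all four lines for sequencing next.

Both conclusions assume that the cells contained NSD1 before doxycycline was added, and they probably had next to none. In HepG2, NSD1 transcripts amount to no more than about one for every hundred of TBP. A hairpin with nothing to remove leaves the mark unchanged, however precise the spectrometer, and can still slow growth by hitting other transcripts. The fluorescence shows only that the construct was induced.

She should postpone sequencing until she has a baseline for every target. The quick part is to take two unrelated RNA-seq datasets from untreated HepG2, divide each target's value by the summed protein-coding values and multiply by a million. A result under about 1 is a warning, and TBP provides a useful comparison.

The deciding part is at the bench. She should assay her parental stock by RT-qPCR and western blot, with an expressing line alongside and a reaction that omits reverse transcriptase. Raw Ct values matter here, as two readings near background can produce an impressive but empty knockdown percentage. Scarce RNA does not exclude some protein, so a band at the expected size that goes away on induction would save the NSD1 arm. Citing reported HepG2 knockout phenotypes would not save it, because their basis is still uncertain.

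If NSD1 cannot be detected, both claims should leave the draft. Its libraries can go to independent hairpins or to a combined NSD2 and NSD3 knockdown, assuming those enzymes pass. Each retained target should show a clear drop, with its mark checked against total H3, before samples are submitted. Important genes will then need a second reagent or rescue.

To learn what NSD1 does, she could change to a line that expresses it, or restore it in HepG2 beside a catalytically inactive version. She should also allow that any strong NSD2 effect here might be weaker in cells where NSD1 shares the work.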